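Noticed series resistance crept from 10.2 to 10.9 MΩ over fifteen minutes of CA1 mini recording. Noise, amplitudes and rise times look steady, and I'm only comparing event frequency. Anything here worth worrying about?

No, that's a stable recording. A rise of 0.7 MΩ is about 7%, well within the usual 20% limit, and 10.9 MΩ is still good access. Series resistance can affect measured frequency by filtering small events until they fall below your detection threshold, but your steady amplitudes, rise times and noise suggest that hasn't happened.

Keep the cell, log the start and end values, and use the same detection settings and exclusion limit across groups.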